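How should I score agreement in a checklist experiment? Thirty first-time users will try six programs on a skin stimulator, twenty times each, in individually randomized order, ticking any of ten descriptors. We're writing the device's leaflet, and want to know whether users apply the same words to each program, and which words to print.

Adaptation over the session is the obvious concern, but individual randomization keeps it from systematically favoring any program.

You also have respondents picking among overlapping labels, so two of them may report one experience differently. If the aim is to measure agreement on how a sensation changes, that makes word-by-word comparison too pessimistic, since "buzzing" earns no credit against "tingling".

It is only an error, though, when wording is incidental to the question. Your leaflet depends on the wording itself. If half your users would never call a program "buzzing", you need the score to reflect that.

So compare the words directly. Tabulate each user's selection proportions by program and descriptor, correlate the tables between users, and report the mean. For the leaflet, choose the descriptors that the most users regularly tick for each program.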